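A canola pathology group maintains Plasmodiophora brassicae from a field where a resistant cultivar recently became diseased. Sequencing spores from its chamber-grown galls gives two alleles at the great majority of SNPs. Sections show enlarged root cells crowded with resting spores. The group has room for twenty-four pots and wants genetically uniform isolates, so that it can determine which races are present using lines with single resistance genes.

A useful starting unit must both infect and carry little diversity. A lone spore minimises diversity but typically infects less than about one time in seven, so twenty-four pots would give three isolates or so at best.

Now consider how spores form. A gall collects many infections, but the thousands of spores within one cell develop from the parasite multiplying inside that cell. If one genotype dominates there, taking them all multiplies the chances of infection while adding little diversity. That dominance is inferred, and seedling infection may narrow diversity further. In practice, expect most pots to establish and most isolates to be nearly pure. The procedure follows from this.

1. Spores must be mature and cells intact, so harvest susceptible canola after about five weeks at 20°C, before decay. Keep parental tissue for DNA.
2. Cells must be separated, so shake chopped galls gently in protoplast buffer containing 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature.
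3. Neighbours may differ, so select sharply outlined cells under an inverted microscope, rejecting leaks and internal boundaries. Pass each through fresh water drops until no free spores are visible.
4. The whole dose is needed, so vortex each cell gently with small beads in 100 µL of water for about 12 minutes. Apply this to three six-day-old susceptible seedlings in one pot and grow for five weeks.
5. Dominance is not guaranteed, so screen every isolate with markers mixed in the parent. Sequence purified parent and isolate spores to 40× or more, filtering identically at depth ≥10 and minor-allele frequency ≥5%.
6. One genotype should give almost no mixed sites, so calculate H = mixed SNPs / all called SNPs. Accept H of about 1% or less, and otherwise re-isolate.

Race-type several accepted isolates per gall, since cells can hold different races. Rare genotypes may go undetected, and support comes from one laboratory's fresh Canadian canola material.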